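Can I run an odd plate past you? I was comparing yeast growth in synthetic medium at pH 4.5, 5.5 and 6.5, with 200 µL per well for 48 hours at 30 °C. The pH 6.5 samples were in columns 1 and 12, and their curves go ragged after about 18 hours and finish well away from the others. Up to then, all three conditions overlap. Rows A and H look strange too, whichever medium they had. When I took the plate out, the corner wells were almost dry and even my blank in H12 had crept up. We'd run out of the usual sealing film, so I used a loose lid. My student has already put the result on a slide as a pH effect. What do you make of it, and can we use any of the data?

This is almost certainly evaporation, and the slide shouldn't claim a pH effect. Rows A and H misbehaved whatever their medium, the corners dried out, and even the blank drifted. Because all the pH 6.5 samples sat on the edge, you can't separate pH from position.

You can use the early data. Plot the wells individually, cut off before the edge traces or blank begin to drift, probably somewhat earlier than 18 hours, and fit growth rates there. The interior pH 4.5 and 5.5 wells may be usable throughout if they kept their volume. Discard the late readings from all perimeter wells, as blank subtraction won't rescue them. The slide could say, "No apparent difference in early growth; later pH 6.5 data compromised by evaporation."

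For the repeat, fill the outer 36 wells with 200 µL of water and spread conditions and blanks across the inner 60. Use your usual film, or tape the lid's edges with micropore tape if it hasn't arrived. Weighing the plate before and after will show how much you lose. If it still dries, use tubes or flasks for the final densities.

Measure the final pH in spare wells too. Yeast quickly acidify unbuffered synthetic medium, so the conditions may have converged. If yours was unbuffered, 50 mM succinate plus 50 mM MES in all three will cover your range. Check it against unbuffered wells, since strong buffer near neutrality can itself delay growth. If it does, try one-tenth-strength citrate-phosphate with 2.5 g/L each of ammonium sulfate and filtered urea, whose effects on pH largely cancel.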